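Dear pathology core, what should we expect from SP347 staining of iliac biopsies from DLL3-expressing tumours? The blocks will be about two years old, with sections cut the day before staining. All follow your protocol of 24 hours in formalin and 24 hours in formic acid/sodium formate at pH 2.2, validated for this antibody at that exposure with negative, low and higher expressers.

Fading in storage is chiefly a concern for cut sections, and yours will be fresh.

Any lengthy treatment before staining raises the question of whether it removes or adds signal. A day in formic/hydrochloric acid, near pH 0.1, can do both, weakening real DLL3 staining and outlining negative cells. That concern applies to strong acid or an unchecked process, though. Your buffered mixture causes no detectable loss over this period, and its validation covers false staining too.

Expect granular cytoplasmic staining, sometimes with a membranous component, much as in routine tissue. Submit the blocks with the usual controls, score them normally, and accept weak or mixed staining without adjustment.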